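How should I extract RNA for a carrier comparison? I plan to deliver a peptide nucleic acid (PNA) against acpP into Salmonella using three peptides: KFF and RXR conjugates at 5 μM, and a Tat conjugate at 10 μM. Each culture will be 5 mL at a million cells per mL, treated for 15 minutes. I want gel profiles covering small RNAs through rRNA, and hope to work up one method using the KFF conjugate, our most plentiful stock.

Best answer: People will tell you that your cultures are too thin, but five million cells is enough for this job.

The weak point is letting one treatment vouch for the others. Agents that do the same job need not behave alike during sample processing. A pilot with the convenient one can approve a method that distorts samples given another, and you then mistake the distortion for a difference between the agents.

Your KFF pilot could easily approve hot formamide lysis (RNAsnap). With Tat-PNA, though, that method produces a marked shift in apparent 23S and 16S size, which column cleanup doesn't remove. You would conclude that Tat delivery is uniquely hard on ribosomes, yet gentle lysozyme lysis and the same columns give normal bands. The shift is unexplained, and isn't seen with free Tat or with your doses of the KFF and RXR conjugates.

I'd stop treatment with RNAprotect Bacteria for 10 minutes, then spin at about 21,000 × g for 20 minutes at 4°C. Resuspend in TE (pH 8.0) with 0.5 mg/mL lysozyme and leave for 5 minutes at room temperature, vortexing briefly three times. Add 3.5 volumes of RLT, then 1.5 times that mixture's volume of absolute ethanol, and purify on miRNeasy columns.

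Spend some of all three intact conjugates on the pilot, along with their scrambled versions. Run equal amounts, 60–100 ng, on 6% polyacrylamide with 7 M urea, and confirm that each sample's rRNA aligns with the untreated control.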